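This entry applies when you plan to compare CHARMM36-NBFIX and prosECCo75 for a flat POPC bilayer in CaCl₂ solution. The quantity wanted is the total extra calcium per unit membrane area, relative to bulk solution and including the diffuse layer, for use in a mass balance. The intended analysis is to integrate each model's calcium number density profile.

Profiles mislead when the question is how many calcium ions touch POPC, since NBFIX binds far fewer than prosECCo75 while giving a similar curve. This job asks for total accumulation. A surface excess includes every ion, touching or not, so integration is the right tool.

1. Centre the bilayer in each equilibrated frame before building the profile, because drift would smear it.
2. Read the bulk density ρ_b from the plateau far from the membrane. This is the baseline from which the excess is measured.
3. Compare the models at matching ρ_b, since accumulation depends on concentration.
4. Use one convention for the dividing surface, such as zero water excess, because its position affects the answer.
5. Calculate Γ = ½[∫ρ(z) dz − ρ_b L_w], integrating over the whole box. Here L_w is the water thickness between the dividing surfaces, and the half accounts for the two membrane faces.
6. Enter each model's Γ in the mass balance as planned.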